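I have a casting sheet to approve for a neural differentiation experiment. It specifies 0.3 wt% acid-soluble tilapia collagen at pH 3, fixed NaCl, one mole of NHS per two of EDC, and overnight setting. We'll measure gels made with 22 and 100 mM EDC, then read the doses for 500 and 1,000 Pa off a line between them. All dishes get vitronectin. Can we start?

Two of our conditions would be known only by interpolation. That is trustworthy where the shape of a response is already established, but endpoints alone can never reveal a bend, since any two points fit a line.

And this sheet uses an NHS:EDC ratio of 0.5, at which the collagen's stiffness isn't linear in EDC. The mechanism is unknown, and I can't say which way the inner gels would stray. We could report that differentiation peaks at 500 Pa without ever having made a 500 Pa gel.

Before signing, I'll cut the ratio to 0.1, where stiffness climbs steadily from about 150 to 1,500 Pa over our EDC range. I'll also add a middle calibration gel, because even then the slope eases from about 23 Pa/mM below 50 mM to 14 above it. That means 22, 50 and 100 mM EDC with 2.2, 5 and 10 mM NHS, all without neutralizing buffer, measured at 37 °C after 24 hours. Each working dose will come from the two measured points on either side of it.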